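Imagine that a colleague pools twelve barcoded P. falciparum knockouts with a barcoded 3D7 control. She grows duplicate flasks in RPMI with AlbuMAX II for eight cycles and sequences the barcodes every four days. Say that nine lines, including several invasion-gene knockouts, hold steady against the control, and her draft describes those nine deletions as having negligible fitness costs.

Every flask contains the same supplement. AlbuMAX can leave a knockout looking healthy even when it would fall quickly behind in human serum, so her result so far applies to AlbuMAX.

She should adapt the lines separately to 10% human serum and 0.5% AlbuMAX II, rebuild the pools and run them simultaneously with the same red cells. In each medium, a line's cost is minus the slope of ln(its reads/control reads) against cycles. She should report both costs and reserve "negligible" for lines with precise, near-zero values in both.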